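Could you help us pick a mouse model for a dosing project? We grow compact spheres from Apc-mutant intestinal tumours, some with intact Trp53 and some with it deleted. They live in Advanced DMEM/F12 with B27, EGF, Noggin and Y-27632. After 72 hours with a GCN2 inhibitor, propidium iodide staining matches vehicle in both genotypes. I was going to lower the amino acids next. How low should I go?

Leave the amino acids alone for now and test the Y-27632. Dense spheres create their own nutrient shortage, but this ROCK inhibitor can keep their cores alive despite GCN2 inhibition. Starving them would leave that problem in place. The evidence comes from limited human colon work, and results vary between labs, so establish whether it applies to mice.

1. Allow three days for compaction, then rinse out the supplement.
2. Split each genotype into vehicle, inhibitor, vehicle plus Y-27632, and inhibitor plus Y-27632. Both vehicle groups should remain healthy and similarly sized and packed. Run responsive, TP53 wild-type colon spheroids alongside.
3. After 72 hours, calculate propidium iodide integrated density − (area × mean background) for centres and edges separately. An increase over matched vehicle only without Y-27632 indicates masking. Confirm it with cleaved caspase-3.
4. Expect that Trp53-deleted spheres may survive either way, since killing seems to require working p53.
5. If nothing responds, check that the compound prevents ATF4 induction in starved mouse cells. Glutamine withdrawal is only exploratory as a death assay, because labs disagree on whether GCN2 inhibition then harms or protects.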